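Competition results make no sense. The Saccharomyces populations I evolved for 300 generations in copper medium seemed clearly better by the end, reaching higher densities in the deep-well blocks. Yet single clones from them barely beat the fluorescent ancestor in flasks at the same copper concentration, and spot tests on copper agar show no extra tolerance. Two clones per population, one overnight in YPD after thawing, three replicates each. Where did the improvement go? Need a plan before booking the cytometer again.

My best bet is that they adapted to the deep-well conditions, such as poor aeration, which flasks and agar don't reproduce. Alternatively, two clones may have missed the improved genotypes, or the tolerance was physiological or unstable and faded in YPD. Higher final density also needn't mean greater competitive fitness.

Before booking, compare growth of the whole populations, clones and ancestor in blocks and flasks, with and without copper, after either YPD or two passages in evolution medium.

An advantage only in blocks means you should compete there. If only populations improve, screen about twelve clones each. If copper preculture matters, precondition both competitors.

Then compete 1:1 over three transfers under the exact evolution regime, including unlabelled versus fluorescent ancestor to measure marker cost. If only density improves, report a yield gain.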